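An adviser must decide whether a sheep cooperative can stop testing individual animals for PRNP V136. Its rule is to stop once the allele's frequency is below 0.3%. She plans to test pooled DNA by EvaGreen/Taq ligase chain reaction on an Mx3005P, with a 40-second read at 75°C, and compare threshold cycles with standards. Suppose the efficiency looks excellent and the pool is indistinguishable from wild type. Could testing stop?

Question 1. Would that result show that the rule had been met?

Answer. Not by itself. A negative pool places the allele only below the detection limit, which might exceed 0.3%. That limit depends on how early and how variably wild-type DNA gives signal, and efficiency describes neither.

Question 2. Which setting should she change first, and why?

Answer. She should cut the read to the shortest dependable hold, starting with 30 seconds. Her extra ten seconds pull background forward by around two cycles and roughly triple both limits while leaving efficiency alone. An allele she could otherwise see may therefore look absent.

Question 3. How does she reach her recommendation?

Answer. At the new timing, she fits Ct = a + b × log10(frequency) and measures the mean Ct, m, and standard deviation, s, of about 25 wild-type samples. She calculates 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification, and verifies accuracy on known genomic mixtures. If the pool is negative with a detection limit safely under 0.3%, or is quantified clearly below 0.3%, she recommends stopping. Otherwise, individual testing continues.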